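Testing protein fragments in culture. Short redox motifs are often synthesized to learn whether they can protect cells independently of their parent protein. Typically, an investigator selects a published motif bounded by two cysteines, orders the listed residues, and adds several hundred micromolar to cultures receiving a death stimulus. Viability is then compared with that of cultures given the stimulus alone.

The cysteines sit at the ends of the chain, which makes terminal chemistry critical. Such a peptide may protect when acetylated and amidated, yet cause severe damage with free ends. Copying the residues is therefore insufficient, because papers often omit caps from their shorthand and suppliers add them only on request. Compare the certificate with the original methods and specify both caps. Presume that high doses of uncapped material are harmful until tested. As supporting evidence is limited, titrate the peptide alone and study protection only where viability remains about 90% or better.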